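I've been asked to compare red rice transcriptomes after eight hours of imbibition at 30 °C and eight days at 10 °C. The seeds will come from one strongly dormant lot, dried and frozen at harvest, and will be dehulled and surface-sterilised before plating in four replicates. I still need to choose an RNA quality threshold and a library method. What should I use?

Mould is the first thing people would mention with eight wet days, but surface sterilisation addresses that. I pause instead over the holding period, since organisms can carry its effects into whatever is done next. Red rice afterripened for months in warm, dry air loses about two units of RNA Integrity Number (RIN), probably partly through damage, and early imbibition doesn't recover them. An ordinary threshold can then remove a whole group.

That requires a spell of warm storage, however, and my seeds have had none. Both groups come from the same frozen stock, and dormant red rice should give RINs around 8–9 under either incubation. I have no storage gap to accommodate. I'll extract the samples together, apply the usual cutoff of 7, re-extract any that miss it, and order standard poly(A) libraries for all eight.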